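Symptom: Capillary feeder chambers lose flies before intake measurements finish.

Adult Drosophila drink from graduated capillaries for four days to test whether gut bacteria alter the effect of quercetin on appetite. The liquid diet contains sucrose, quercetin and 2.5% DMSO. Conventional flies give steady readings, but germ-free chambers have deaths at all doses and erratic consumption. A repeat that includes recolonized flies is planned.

The usual response is to keep the diet for comparability and add solvent-free chambers, but that can only diagnose the loss and cannot recover the intake data. DMSO at 2.5% can itself kill germ-free adults while conventional flies cope, so the readings may come from dying flies.

Lower DMSO to 0.25% or less in every chamber, including the conventional ones. For 0.25%, add 25 µL of 400× stock per 10 mL of diet. If the strongest stock does not dissolve fully before filtration, reduce the top dose.

Before the repeat, run germ-free flies of each sex on vehicle and solvent-free capillaries for all four days. The suggested level comes from survival in one strain and may not be harmless in your feeders.

Carry both controls into every microbial condition, because recolonized flies can tolerate the vehicle less well than germ-free ones. Survival and intake should match within each pair. If they do not, reduce DMSO again and rerun. Once they do, express quercetin's effect relative to each condition's own vehicle before comparing conditions.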